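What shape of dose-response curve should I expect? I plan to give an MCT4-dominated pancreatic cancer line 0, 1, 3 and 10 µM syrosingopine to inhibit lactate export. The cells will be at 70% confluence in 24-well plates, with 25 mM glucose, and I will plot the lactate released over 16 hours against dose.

Best answer: You are restricting the drain on a pool that is continually refilled. Such a pool rises until the extra driving force restores outflow, unless something also slows the filling.

Here cytoplasmic lactate rises, so the curve may be nearly flat even as permeability drops. Any dip at the top is easily misread, because 10 µM can acidify these cells, and slipping from intracellular pH 7.2 to 7.1 costs about a fifth of glycolytic flux.

So lactate accumulation can hide real inhibition, while acidification can imitate export limitation. Reports are mixed, with lasting decreases in some other cancer lines, so test your own. At each dose, measure intracellular pH with a calibrated ratiometric dye, and get permeability from the initial pH rise on washing out 30 mM lactate. Sample output throughout the 16 hours and plot the slopes, after any lag, against permeability. A flat plot indicates compensation, while a proportional fall at constant intracellular pH supports export limitation.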